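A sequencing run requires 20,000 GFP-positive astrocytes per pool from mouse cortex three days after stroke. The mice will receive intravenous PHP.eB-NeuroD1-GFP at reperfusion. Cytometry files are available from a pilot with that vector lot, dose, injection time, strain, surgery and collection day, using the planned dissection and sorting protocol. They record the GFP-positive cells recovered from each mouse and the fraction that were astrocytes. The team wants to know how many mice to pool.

A hasty calculation would get the pool size wrong if it borrowed its yields from a reporter-only vector or from uninjured mice, since cargo and injury can both change which cells express an AAV. Here, however, the pilot used the therapeutic vector in the same stroke model on the same schedule. Its numbers apply directly, and the ordinary yield calculation is right.

1. Start with what one mouse provides. Some cortical cells express GFP, and some of those survive dissociation and are recovered by the sorter. Call the mean number recovered per mouse G. Because G was measured after processing, it already includes those losses.

2. Only some of the recovered cells are astrocytes. Divide the pilot's total GFP-positive astrocytes by its total GFP-positive cells, and call this fraction f. Use the gates intended for the main sort.

3. Multiply the two quantities. One mouse supplies G × f usable cells on average.

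4. Yields add when tissue is pooled, so n mice supply n × G × f cells.

5. The pool must meet the requirement, which means that n × G × f must be at least 20,000. Rearranging gives n = 20,000 ÷ (G × f), rounded up to a whole mouse.

6. Allow for variation between animals. Repeat the calculation with a yield from the lower end of the pilot's range to see how much margin is sensible.

7. Multiply the chosen pool size by the number of independent pools, since each pool is one biological replicate. Divide by the fraction of operated mice that normally reach collection, and round up again to get the order.

The team can place that order from the files it already holds, with no further pilot. Recording the counts during each sort will confirm that every pool has reached its target.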